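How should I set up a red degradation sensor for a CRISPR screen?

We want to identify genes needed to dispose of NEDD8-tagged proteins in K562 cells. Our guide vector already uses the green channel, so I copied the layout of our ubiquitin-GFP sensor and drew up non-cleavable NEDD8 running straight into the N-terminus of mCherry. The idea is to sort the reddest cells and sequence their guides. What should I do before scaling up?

Put a spacer between NEDD8 and mCherry, then prove that extra protein produces extra light in K562 cells.

Your layout works for ubiquitin-GFP, but with NEDD8 it leaves GFP almost nonfluorescent in mammalian cells, possibly by disturbing folding or maturation. If mCherry behaves similarly, real hits will fill with sensor and never reach your sorting gate. The evidence comes from EGFP in a single mouse line, so your fluorophore needs its own check. Testing in E. coli will not settle it, since even the direct GFP fusion glows there.

1. Order two spacer designs if you can, starting at eight residues. That length can rescue EGFP without stabilizing it. Don't abandon a spacer over a lysine.

2. Make sure NEDD8 precursor glycines 76 through 78 are all alanines. Probe for mCherry with and without inhibitors to look for cleavage. GFP versions run around 36 kDa intact and 28 kDa free, and yours should be broadly similar. Remember that full-length protein can still be dark.

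3. Drive the sensor up by inhibiting ubiquitin E1 with 10 µM MLN7243 for two to three hours. Untreated cells will look dim whether the design works or not.

4. Take flow readings and linear-range blots from the same cultures. Work out (treated mean fluorescence minus untreated) divided by (treated band intensity minus untreated). Do this alongside a destabilized mCherry known to fluoresce, using the same membrane and cytometer settings. This is the deciding test. If your sensor comes out severalfold lower, redesign the junction before screening.

5. Add cycloheximide and blot a time course to check that the sensor is still unstable. About half an hour is a rough benchmark for the half-life of NEDD8-GFP.

Afterward, use blots before ruling out any gene that failed to score, particularly an autophagy gene. A good response to E1 inhibition does not guarantee that flow will detect weaker stabilization.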